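Arginine 509 of the kinase BRAF lies where two copies of the enzyme touch. It is changed to histidine to test whether drug responses require pairing. Although outside the drug pocket, the change weakens binding of some inhibitors severalfold, probably through linked changes in shape.

In general, a mutation's effects need not stay local, and unnoticed ones inflate the apparent importance of its target.

**Worked case**

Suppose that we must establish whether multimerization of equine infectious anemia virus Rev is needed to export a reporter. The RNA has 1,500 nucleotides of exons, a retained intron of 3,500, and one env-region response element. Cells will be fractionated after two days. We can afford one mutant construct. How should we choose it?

The tempting choice is L95D, which severely disrupts self-association. Like the BRAF mutation, it acts at a distance: though far from the known nuclear localization signal, it disrupts nuclear localization. Export would fail whether or not multimerization mattered.

Two better constructs exist. L95D with a C-terminal SV40 localization signal is best for showing that multimerization is dispensable, but incomplete relocalization clouds modest defects. E109K is milder and localizes normally, so its defects are easier to attribute.

Dependence tends to increase with length, and this RNA totals 5,000 nucleotides with its intron. Choose E109K, confirm its location and reduced self-association, and include a short Rev-dependent control. A clearly larger deficit on the reporter supports dependence for that transcript only.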